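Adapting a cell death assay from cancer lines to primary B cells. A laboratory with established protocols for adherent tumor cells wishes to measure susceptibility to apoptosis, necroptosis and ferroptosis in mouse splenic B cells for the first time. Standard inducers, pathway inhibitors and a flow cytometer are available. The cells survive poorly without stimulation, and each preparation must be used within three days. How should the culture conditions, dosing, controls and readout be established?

Establish a healthy baseline first, then retitrate every inducer, since tumor line doses transfer poorly. Isolate cells by negative selection and culture at one million per mL in RPMI with 10% serum and 50 µM 2-mercaptoethanol. Use BAFF at 50 to 100 ng/mL for resting cells, or LPS at 5 µg/mL when activated cells are wanted. Treat the next morning and read at 6 and 24 hours.

Mercaptoethanol supports survival but bypasses the cystine transporter that erastin blocks. It can also mask killing by RSL3, which inhibits GPX4 downstream, though this varies between cell types and needs checking in B cells. For both drugs, wash cells and compare treatment with and without it, each with its own vehicle and ferrostatin controls, because withdrawal alone can kill. Dilute drugs in the matching medium. If mercaptoethanol must stay, do not read survival as intrinsic resistance.

For apoptosis, titrate staurosporine from 10 to 1,000 nM, with 10 µM Q-VD-OPh as rescue. For ferroptosis, use 10 nM to 3 µM RSL3, going lower if needed, with 1 µM ferrostatin-1 as rescue. For necroptosis, try 20 ng/mL TNF, a Smac mimetic and 20 µM zVAD, with 10 µM Nec-1s. B cells may respond weakly, so include a responsive line and confirm with phospho-MLKL. Add inhibitors an hour early.

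Read annexin V and a viability dye in calcium-containing buffer, with counting beads and a scatter gate that retains shrunken cells. Assign pathways by selective rescue, since annexin V cannot distinguish them, supported by early cleaved caspase-3 or C11-BODIPY staining. Adding CD21 and CD23 helps because marginal zone cells depend more on GPX4 than follicular cells do.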